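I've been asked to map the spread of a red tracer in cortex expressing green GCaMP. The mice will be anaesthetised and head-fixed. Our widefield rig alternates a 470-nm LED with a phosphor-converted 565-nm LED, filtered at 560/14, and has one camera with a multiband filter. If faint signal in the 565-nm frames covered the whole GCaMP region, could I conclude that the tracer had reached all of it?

Motion smear would be the usual worry, but these animals will be asleep and clamped.

What bothers me is inferring presence from a weak reading in a channel open to something else. Another substance can supply the entire signal. Spores with almost no dipicolinic acid can pass an ultraviolet assay for it, because other material absorbs there too. GCaMP could similarly stand in for absent tracer, and I'd overestimate the spread.

So I couldn't conclude that yet. This LED also emits around 425 nm, and violet light escaping its bandpass would excite GCaMP, whose emission the multiband filter admits. I'll mount a 450-nm longpass in the 565-nm excitation path and image a tracer-free GCaMP mouse both ways. Dimming beyond ordinary transmission loss would show the leak. I'll draw boundaries only from images taken with the longpass, judged against that mouse.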